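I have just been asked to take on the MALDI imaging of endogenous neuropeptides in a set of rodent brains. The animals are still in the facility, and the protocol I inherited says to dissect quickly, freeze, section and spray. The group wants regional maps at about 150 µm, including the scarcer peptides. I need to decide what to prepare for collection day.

What actually stops the peptidases here? Cold does, temporarily, but I will warm every section when mounting it, and they will probably resume cutting. Even freezing within a minute could leave me mapping leftovers.

So I need a conductive heat stabilizer waiting at 95 °C. I'll start each fresh brain within a minute of decapitation, complete the cycle, and freeze it afterward. That should buy several times more signal for many intact peptides and may bring nociceptin into view. I dislike the prospect of some drying and squashing, but at 150 µm I can afford it.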